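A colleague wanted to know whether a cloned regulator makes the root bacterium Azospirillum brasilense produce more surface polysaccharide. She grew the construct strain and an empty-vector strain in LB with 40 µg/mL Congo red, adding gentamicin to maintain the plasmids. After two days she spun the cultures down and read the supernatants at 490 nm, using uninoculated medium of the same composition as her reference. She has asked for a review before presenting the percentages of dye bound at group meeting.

Repeat the experiment with gentamicin in the overnights only, leaving it out of every dye-containing culture and control. Gentamicin can precipitate Congo red, and precipitated dye spins down with the cells and is counted as bound. Her matched reference does not reliably correct this, because less soluble dye remains to measure and cells may alter how much precipitates. The regulator's effect could be hidden or distorted.

She should pellet the overnights, resuspend them in antibiotic-free LB, and inoculate at equal density, adding dye-free cultures and cell-free dye medium. Percent bound is 100 × [1 − (S − B)/C], where S, B and C are the supernatant absorbances of the sample, dye-free culture and cell-free medium. If growth differs, she should normalize to biomass. Plating dispersed endpoint cultures with and without gentamicin will show whether the plasmids stayed.

The evidence for precipitation is qualitative and comes from liquid LB. She can check it by incubating and spinning sterile dye medium with and without gentamicin, looking for a red pellet or lower absorbance.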